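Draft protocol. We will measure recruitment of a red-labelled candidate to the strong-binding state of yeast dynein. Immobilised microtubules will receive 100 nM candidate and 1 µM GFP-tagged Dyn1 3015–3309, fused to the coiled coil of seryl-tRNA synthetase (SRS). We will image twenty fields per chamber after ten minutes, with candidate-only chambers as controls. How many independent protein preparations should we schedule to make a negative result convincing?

Comments. Every replicate will inherit the same engineered junction, and that junction is being trusted to hold a mobile structure in one position. When paired helices control a binding surface, their fusion points determine the shape it presents. Repetition reduces scatter, but cannot reveal that all the preparations share the wrong shape.

These stalk boundaries give weak, 89:82 behaviour, four residues away from the 85:82 register. At 1 µM, expect only around a tenth of the microtubule sites to be filled, and each bound fusion may also recruit less candidate. You could obtain a highly reproducible negative for a real partner. Set the replicate number after the following work.

1. Graft Dyn1 3097–3220 directly onto SRS's helices. If stalk contacts matter, use 3019–3309 cross-linked through K3077C/A3250C, and keep all buffers non-reducing.
2. Verify the boundaries by sequencing, then measure microtubule affinity. The graft should have a Kd near 1 µM, with 3015–3309 roughly ninefold weaker.
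3. Run a pilot titration of the strong and weak fusions at 100 nM candidate, including a kinesin motor domain on SRS as a scaffold control. Plot recruited candidate against bound fusion.
4. Repeat with independent preparations of the strong construct, and use their variation to calculate how many you need to detect the smallest recruitment that would matter.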